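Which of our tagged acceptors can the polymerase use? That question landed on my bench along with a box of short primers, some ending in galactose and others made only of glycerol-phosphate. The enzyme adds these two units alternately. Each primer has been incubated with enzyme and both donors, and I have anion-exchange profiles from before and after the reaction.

I need a readout that notices modest extension, because a poor primer may gain only a few repeats. These profiles cannot guarantee that. Added galactose lowers retention and added glycerol-phosphate raises it, leaving some chains five repeats longer almost where they began. The poly(glycerol-phosphate) primers may even emerge earlier once extended.

I will therefore compare reactions on 25% polyacrylamide, loading each in an equal volume of 2 M sucrose next to its own unreacted primer. I also want enzyme-free, primer-free and one-donor lanes, plus a reaction known to work. Fluorescence imaging comes first where the tag allows, followed by Alcian blue and silver. I will accept a primer when a ladder or smear depends on its presence and differs from its unreacted and single-transfer bands.

Known short products will tell me whether the gel resolves enough and how much our column hides, as this behavior has been shown on only one column type. For unclear cases, HPLC with just the next required donor can demonstrate one addition. It can also reveal longer polymer.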